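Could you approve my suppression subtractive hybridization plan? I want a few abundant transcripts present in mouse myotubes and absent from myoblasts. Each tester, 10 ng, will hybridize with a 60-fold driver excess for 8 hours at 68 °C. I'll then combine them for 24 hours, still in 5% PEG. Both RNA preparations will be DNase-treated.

Genomic contamination is the common worry, and your DNase treatment addresses it.

You do have an incubation that could be overdone, and extra time can reduce useful yield. DNA origami left warm after folding accumulates aggregates, probably as finished pieces stick together.

In your method, trouble requires a first hybridization long enough to exhaust the single strands that later pair into hybrids with both adapters. Beyond roughly 18 hours, that can leave no library unless the second step is driven harder, by raising PEG from 5% to 15%.

You stop at 8 hours, which is the appropriate length for constant PEG. Enough single strands remain to anneal when the samples meet, and moderate enrichment suits your aim. Go ahead as written: combine without denaturing, hybridize for 24 hours, then dilute, fill in the ends and run the nested PCR.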